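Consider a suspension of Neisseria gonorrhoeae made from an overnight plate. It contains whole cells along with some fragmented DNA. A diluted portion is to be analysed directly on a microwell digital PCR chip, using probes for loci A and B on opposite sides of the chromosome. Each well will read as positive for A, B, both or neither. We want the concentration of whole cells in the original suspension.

Ordinarily one would premix sample and reagents, but PCR mix can lyse gonococci, letting a cell's loci drift into different wells. Speed only narrows that window.

To see the consequence, let c, a and b be the mean numbers per well of cells, free A fragments and free B fragments. With independent Poisson loading, the fraction of wells lacking A is qA = exp[−(c + a)], and the fraction lacking B is qB = exp[−(c + b)]. The fraction lacking both is q0 = exp[−(c + a + b)]. Hence c = ln[q0/(qA × qB)], provided few fragments span both loci.

This counts cells intact at partitioning. Earlier lysis shifts material from c into a and b, and the algebra cannot recover it. Partitioning must therefore precede reagent contact. On a chip allowing successive additions, partly fill the wells with cells in PCR-compatible medium at about 0.1 per well, add concentrated mix to reach 1x, then seal with oil and cycle.

Concentration equals c × well count × dilution factor, divided by the suspension volume in those wells.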